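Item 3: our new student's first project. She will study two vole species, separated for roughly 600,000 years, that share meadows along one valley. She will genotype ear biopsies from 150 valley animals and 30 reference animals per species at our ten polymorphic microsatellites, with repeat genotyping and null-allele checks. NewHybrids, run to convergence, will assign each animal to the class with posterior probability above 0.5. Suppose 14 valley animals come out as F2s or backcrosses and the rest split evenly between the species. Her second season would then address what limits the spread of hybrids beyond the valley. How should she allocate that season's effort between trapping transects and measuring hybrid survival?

Either use of the second season presupposes that the 14 animals are hybrids. NewHybrids separates later-generation classes well when there are enough loci with strongly different allele frequencies in the parental species. With ten fully diagnostic loci, a first backcross would carry foreign alleles at about five and would rarely be confused with a pure animal. These loci, however, are only known to be polymorphic. A separation of 600,000 years allows substantial divergence, but microsatellites repeatedly mutate to the same lengths, so the species may still share many alleles.

Repeat genotyping and null-allele checks deal with the main laboratory errors, and convergence shows that the computation has settled. Neither adds discriminating information. Thirty reference animals per species will miss some uncommon alleles, and a pure valley animal carrying a few alleles typical of the other species can then resemble a backcross. A threshold of 0.5 accepts that assignment even when it is barely favoured. Misclassifying about 9% of the valley sample would account for all 14.

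The composition of the sample adds to the concern. There would be 68 animals of each species, 14 later-generation hybrids and no F1s, although every F2 or backcross needs an F1 parent. Rare, fertile F1s could have escaped trapping or died before sampling, so real introgression remains possible. But errors among pure animals would fall mainly into backcross or F2 classes, giving this same pattern without any interbreeding. Transects scored with the same markers would then map classification error, and a survival study would compare pure voles with other pure voles.

There is a substantial risk of spending a season on hybrids that do not exist, so the effort should not be allocated yet. She should first retype the existing biopsies from the 14 candidates, the references and some apparently pure valley animals with genome-wide SNPs, and plan a season on hybrid spread only if mixed ancestry is confirmed.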